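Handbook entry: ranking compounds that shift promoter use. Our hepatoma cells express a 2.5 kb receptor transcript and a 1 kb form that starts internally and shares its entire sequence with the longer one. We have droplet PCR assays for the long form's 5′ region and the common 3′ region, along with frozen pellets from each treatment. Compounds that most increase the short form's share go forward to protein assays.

1. Prime reverse transcription with one gene-specific primer just downstream of the common amplicon, using SuperScript IV and about 500 ng of DNase-treated RNA in a tube. Continuous cDNA keeps both regions together. Hexamers or pooled primers separate them, creating false short forms.
2. Use only gently extracted RNA, aiming for an integrity number above 9, because degradation can imitate a hit.
3. Partition cDNA diluted to fewer than 20% positive droplets, since crowding joins unrelated fragments by chance.
4. Estimate long copies per droplet as −ln(1 − f), where f is the double-positive fraction. Apply the same formula to all 3′-positive droplets for the total, and subtract the long copies to obtain short copies.
5. Run full-length DNA, then synthetic RNA checked by electrophoresis. Both in-tube and in-droplet reverse transcription can mimic fragmentation, and labs disagree for unknown reasons. Support for this recipe ends near 3 kb.
6. Knock down the long form. Short counts should hold steady, whereas a drop suggests artificial truncation.
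7. Once these controls pass, rank compounds by short copies divided by total copies, relative to vehicle.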